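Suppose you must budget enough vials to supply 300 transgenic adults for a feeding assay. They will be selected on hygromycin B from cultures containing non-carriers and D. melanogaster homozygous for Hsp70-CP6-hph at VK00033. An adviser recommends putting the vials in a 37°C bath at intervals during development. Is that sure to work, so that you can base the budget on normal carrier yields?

Yes, at a calibrated dose: the treatment is established for exactly these flies. Yield equals vials × carriers per solvent vial × the fraction surviving the drug. Unheated, that fraction falls, because basal Hsp70 expression, though sufficient for G418 here, leaves hph carriers underprotected. Heating restores selection.

Give 30 minutes at 37°C, starting 24 hours after setup, every two days for a week. Titrate heated vials across at least 35 to 65 µg/mL for the lowest dose killing all non-carriers while sparing carriers. Since heat also kills some flies, budget by dividing 300 by the yield per heated vial at that dose.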